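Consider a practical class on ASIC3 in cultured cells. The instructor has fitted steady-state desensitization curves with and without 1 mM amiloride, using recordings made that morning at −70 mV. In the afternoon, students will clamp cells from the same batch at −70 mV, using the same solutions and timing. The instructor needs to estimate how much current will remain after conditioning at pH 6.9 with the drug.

Read the estimate directly from the morning's amiloride curve. The available fraction is 1/[1 + 10^(n(pH50 − 6.9))], where pH50 and n are that curve's fitted midpoint and slope. Reusing a curve becomes misleading when it is carried from negative to positive voltage, because the charged blocker is expelled from the pore and its desensitization shift largely disappears, even while other gating effects remain. Here both sessions use −70 mV under matching conditions. No voltage correction or additional voltage series is needed, and the existing fit serves.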